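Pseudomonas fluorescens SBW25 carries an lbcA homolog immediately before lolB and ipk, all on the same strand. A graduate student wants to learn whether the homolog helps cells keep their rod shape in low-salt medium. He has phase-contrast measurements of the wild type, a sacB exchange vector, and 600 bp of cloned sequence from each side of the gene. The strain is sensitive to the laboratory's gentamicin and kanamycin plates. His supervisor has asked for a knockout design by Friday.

**1. Which allele should he build first?**

He should replace the coding region with aacC1, driven by its own promoter in the operon's direction, and keep it in the finished strain. The downstream genes are essential, and the customary in-frame deletion does not guarantee their expression. It can remove internal promoters or destabilize the RNA, even when a few dozen terminal codons remain.

Precedent at the same locus outweighs a general liking for unmarked alleles, and in P. aeruginosa the recoverable design is the forward-facing cassette. This is thin evidence from one strain. Both the promoter explanation and its application to SBW25 are inferences.

**2. How does he make and verify it?**

He first checks that the arms retain the ribosome-binding site and start codon of lolB, along with any overlapping bases. He inserts the cassette between them with no terminator after the resistance gene, avoiding omega interposons, and sequences the plasmid to confirm orientation.

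After isolating integrants, he plates on sucrose plus gentamicin, so cells that revert to wild type cannot grow. Resistant colonies may still be single crossovers, so he uses PCR to confirm both junctions and the absence of the backbone and every intact target copy. He skips marker excision, which would remove a promoter the cells may need.

**3. What can he conclude from the outcome?**

If he gets a mutant, he compares its lolB and ipk transcripts with wild type, because either could be too high or too low. These neighbors also affect the envelope, so a shape defect belongs to lbcA only if lbcA alone, supplied in trans, corrects it.

If he gets none, he should supply lolB and ipk from another site and repeat before claiming essentiality. Without antibiotic selection, about half of segregants would ideally be mutant. Finding none among n independent ones gives a 95% upper bound near 3/n, but does not identify the cause. Recovery in just one cassette orientation would point to effects on neighboring genes.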